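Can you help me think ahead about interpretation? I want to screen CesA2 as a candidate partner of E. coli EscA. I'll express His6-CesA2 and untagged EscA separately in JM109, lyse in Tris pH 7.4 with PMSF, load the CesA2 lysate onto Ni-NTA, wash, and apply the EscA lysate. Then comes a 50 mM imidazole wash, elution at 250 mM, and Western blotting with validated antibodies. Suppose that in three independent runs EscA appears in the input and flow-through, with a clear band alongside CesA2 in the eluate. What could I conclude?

A nickel pull-down relies on the prey being soluble and having little affinity for the resin itself. Its usual false positives are histidine-rich proteins and aggregates. EscA is a small, coiled-coil secretion component with no obvious reason to bind nickel strongly, and 50 mM imidazole is a fairly stringent wash. To explain a clear band, background binding would have to survive that wash yet release at 250 mM, which makes direct nickel binding the less likely explanation.

General stickiness is harder to exclude, since EscA is expressed without its usual partners and your buffer lists no salt. I'd clarify the lysates well, include roughly 150 to 300 mM NaCl, and run EscA over resin loaded with empty-vector lysate and with an unrelated His-tagged protein. EscA in the flow-through is unsurprising, as the prey may simply be in excess.

You could conclude that EscA reproducibly co-elutes with His6-CesA2, making CesA2 a reasonable candidate partner, which is what your screen asks. Calling the association specific requires those control eluates to be largely free of EscA. Calling it direct requires purified proteins, because both lysates contain possible bridging molecules.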